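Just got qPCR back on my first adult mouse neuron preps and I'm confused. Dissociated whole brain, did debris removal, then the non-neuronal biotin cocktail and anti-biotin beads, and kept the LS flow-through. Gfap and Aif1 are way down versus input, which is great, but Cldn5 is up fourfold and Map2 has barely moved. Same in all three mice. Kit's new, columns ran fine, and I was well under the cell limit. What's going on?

Most likely, endothelial cells are escaping depletion while you lose neurons along the way. Negative selection enriches anything the cocktail misses, and endothelial cells survive adult dissociation much better than neurons. The cocktail alone gives clean preps in some labs but not others, and with Cldn5 up in all three mice, I'd suspect weak endothelial labeling. Check that your cocktail is intended for adult brain, and add mouse CD31 microbeads to catch endothelium in the same column pass. For one brain, start with 10 µL alongside 20 µL of anti-biotin beads for 12 minutes in the fridge.

Neuron loss would explain the flat Map2, since removing glia should otherwise enrich it. Triturate gently with wide-bore tips, keep everything cold after digestion, and use a 70 µm strainer. Check the discarded debris layer too, as neurons can end up there.

Map2 may also undersell your enrichment, because much of its mRNA sits in dendrites that shear off. If your input was intact tissue, it was already rich in neuronal RNA, so little change would be unsurprising. The best comparison is the suspension just before labeling.

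Before using more mice, run Rbfox3, Snap25, Pecam1, Pdgfrb and Plp1 on your existing cDNA, with two reference genes. High Pecam1 confirms endothelial carryover, and high Pdgfrb alongside it suggests vessel fragments with pericytes attached. If Rbfox3 and Snap25 rise, Map2 was misleading you, whereas flat values point to poor neuron recovery. Plp1 covers oligodendrocytes, which can also slip through. If it's high, try anti-O4 bead depletion before the cocktail.

The benefit of CD31 beads isn't certain, so next time split one prep with and without them and check that Cldn5 falls relative to your neuronal markers. Save the input, flow-through and retained fractions. If you can, run flow cytometry with a viability dye and an endothelial antibody the beads won't block, since a fourfold rise doesn't tell you the actual percentage of contaminating cells.

Count your cells too, as yields vary widely and can be just tens of thousands per brain, which would call for a low-input kit if you're sequencing. If recovery stays poor and you only need RNA, I'd switch to sorting NeuN-positive nuclei, which represent adult neurons much more reliably.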